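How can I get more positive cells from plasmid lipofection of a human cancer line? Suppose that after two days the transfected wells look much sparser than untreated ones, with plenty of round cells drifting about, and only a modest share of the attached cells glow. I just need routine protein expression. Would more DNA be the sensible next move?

Those drifting cells are the clue. Lipofection can kill most of a sensitive cancer culture, and extra DNA may make matters worse. Much of this death is apoptosis that requires caspases, so inhibiting them preserves cells. In HeLa it can also roughly triple the percentage scored positive by microscopy. Count floaters together with attached cells, using untransfected and matched DMSO controls, or you'll underestimate the damage. Since you aren't studying caspase biology, keep your DNA dose, add Q-VD-OPh to 100 µM 20 minutes before the complexes, and keep it there for 48 hours.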